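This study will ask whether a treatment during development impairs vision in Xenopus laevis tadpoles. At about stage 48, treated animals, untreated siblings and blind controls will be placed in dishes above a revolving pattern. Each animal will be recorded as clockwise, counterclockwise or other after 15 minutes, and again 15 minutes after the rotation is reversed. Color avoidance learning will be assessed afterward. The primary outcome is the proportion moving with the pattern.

The usual approach is to maintain normal feeding and divide followers by animals tested. Its flaw is that well-fed tadpoles often rest, and a resting animal has no direction however well it sees. Scoring it as a failure understates vision, while excluding it reduces the sample.

All groups will therefore finish eating and enter clean medium 24 hours before the pattern test, with no further food until it ends. Because the best interval is unknown, a pilot will confirm that most animals swim and stay healthy.

For each group and rotation, we will report all three terms of this relationship:

Fraction following = fraction scorable × fraction of scorable animals following.

The two overall following fractions will be averaged and compared with both controls, recognizing that blind swimmers sometimes match the rotation by chance. Any low value will prompt a count of motionless animals and a check for leftover food before it is attributed to treatment.

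Meals will resume immediately after scoring. Food will be supplied directly before and throughout avoidance training, since hunger impairs learning.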